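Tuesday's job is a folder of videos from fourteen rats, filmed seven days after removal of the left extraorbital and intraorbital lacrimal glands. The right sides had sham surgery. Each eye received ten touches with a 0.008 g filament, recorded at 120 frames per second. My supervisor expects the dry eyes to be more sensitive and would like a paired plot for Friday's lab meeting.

The obvious move is to count touches with any blink, and it might produce exactly the expected plot. But at day seven, dry eyes can respond less during pressure and blink frequently on withdrawal, so I could be plotting a deficit as hypersensitivity.

I will mask the labels and mark contact and lift-off. Closures starting between them are pressure blinks, including any that dislodge the filament. New closures just afterward are release blinks. I will try an unvalidated half-second window on pilot clips and check it against equal stretches without stimulation.

Each eye's sensitivity is the percentage of valid touches with a pressure blink, whether or not another follows. Beside it I will plot the percentage with only a release blink, then their sum. The right eyes should respond to roughly half the presses.

The reversal is not widely established, so these three panels are my check. If pressure goes down and the sum goes up, Friday's slide will say that pressure responses fell while release blinking increased for unknown reasons.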